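When foreign enzymes attach little sugar to a protein in E. coli K-12, a hasty reader blames the enzymes. The obstacle can be the host's leftover surface-sugar genes, whose products possibly divert precursors. Removing them can greatly improve the yield.

A slow-growing worm mutant invites a similar mistake. Its stock may hold a second mutation, in copper transport, that becomes obvious only on a different diet. Both errors charge the intended change with something the strain brought along.

**Worked case**

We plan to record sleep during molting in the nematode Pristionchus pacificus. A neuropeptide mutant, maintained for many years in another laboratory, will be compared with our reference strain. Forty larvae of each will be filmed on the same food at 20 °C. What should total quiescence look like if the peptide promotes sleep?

The obvious prediction, less quiescence, assumes that a long-separated line differs at only one locus. Any counterpart of the leftover sugar genes or copper mutation could shift the total in either direction, even back to normal, making a useful peptide seem irrelevant.

This is only a possibility in Pristionchus, but a fact in C. elegans. There the stock-center ceh-17(np1) strain carries fln-2(ot611), and this or another variant conceals low quiescence until outcrossing. With or without outcrossing, its sleep bouts fail to lengthen normally after extended movement.

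Therefore backcross the peptide mutant to the reference strain, confirming its genotype, and record all three lines together. Before interpreting normal totals, plot each sleep bout against the preceding motion bout and compare the slopes.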